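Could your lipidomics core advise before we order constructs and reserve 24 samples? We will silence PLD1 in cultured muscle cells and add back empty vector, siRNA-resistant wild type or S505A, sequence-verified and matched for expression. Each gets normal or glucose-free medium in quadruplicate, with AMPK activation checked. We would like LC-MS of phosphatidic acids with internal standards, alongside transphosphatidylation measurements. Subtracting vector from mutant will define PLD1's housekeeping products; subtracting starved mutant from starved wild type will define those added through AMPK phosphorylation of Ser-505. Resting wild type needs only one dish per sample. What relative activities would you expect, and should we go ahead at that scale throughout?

Three constructs in two media in quadruplicate account for your 24 samples, so resting wild type and resting mutant are both included. Sequencing and matched expression exclude the wrong construct or unequal abundance, while the AMPK check guards against ineffective starvation. Transphosphatidylation helps distinguish PLD activity from other sources of phosphatidic acid, and vector accounts for PLD2 and residual PLD1.

What makes an alanine mutant a valid baseline? The approach works when the serine is purely a regulatory switch, little used at rest, and replacing it leaves the enzyme otherwise intact. Nothing here establishes that for Ser-505. Cultured muscle cells have some basal AMPK activity, so resting PLD1 output may already depend on this phosphorylation. The substitution could also disturb localization or catalysis without changing expression.

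I would expect starved wild type to be highest, resting wild type lower and vector lowest. The mutant should respond weakly to starvation, but its absolute activity could lie anywhere from resting wild type down to vector. I would not assume the upper end.

What happens at the lower end? Mutant minus vector becomes a small difference between substantial phosphatidic acid pools, so the housekeeping products disappear into noise. Starved wild type minus starved mutant then captures nearly all PLD1 output and labels it as AMPK-added. One dish being enough for wild type says little about resolving that weaker signal. The full design would reveal the problem, but only after consuming the reservation.

Order the constructs, but hold the 24 slots until you have compared resting vector, wild type and S505A by transphosphatidylation in replicate single dishes. If the mutant is close to wild type and clearly above vector, go ahead at one dish throughout. If it is substantially reduced, abandon it as the housekeeping baseline, since pooling dishes cannot repair that interpretation. Instead, define resting products by wild type minus vector, and assess Ser-505 dependence by comparing starvation responses, recognizing that a nearly inactive mutant cannot demonstrate a specific role for phosphorylation.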